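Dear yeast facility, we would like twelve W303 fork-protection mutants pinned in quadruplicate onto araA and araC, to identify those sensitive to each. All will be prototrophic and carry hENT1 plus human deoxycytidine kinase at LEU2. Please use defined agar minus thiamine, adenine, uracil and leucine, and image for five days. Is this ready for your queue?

Thanks for the details. We paused over the use of a single activating enzyme for two unlike prodrugs. Cells experience only the fraction that gets converted, so generous uptake can still leave the less favoured compound nearly inert.

For deoxycytidine kinase (DCK), that compound is araA. We don't know how far short it would fall, but your araA plates could return false negatives in all four positions.

We suggest exchanging hENT1 for human adenosine kinase (ADK) before making the strains. On this agar, W303 needs help mainly with the initial phosphorylation, and its own transport suffices: ADK and DCK together confer sensitivity to both drugs. Please send the engineered parent, an engineered Pol δ proofreading mutant and a kinase-free control first. We will titrate from around 10–20 μM for doses that inhibit only the mutant, and queue the panel once your blots show even expression of both kinases.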